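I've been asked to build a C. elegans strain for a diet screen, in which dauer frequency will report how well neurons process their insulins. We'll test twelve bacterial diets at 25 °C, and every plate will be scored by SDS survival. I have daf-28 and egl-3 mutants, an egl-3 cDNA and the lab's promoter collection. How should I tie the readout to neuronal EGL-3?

Thin larvae on poor diets could be mistaken for dauers by eye, but SDS selection takes care of that. What bothers me is attributing a whole-animal readout to one tissue when the enzyme is routed towards export. Restricting its synthesis may not restrict its activity.

If I simply restored EGL-3 in neurons and saw rescue, I would label every hit as a change in neuronal processing. Yet this dauer defect can be corrected just as well from intestine, and partly from muscle, perhaps because released enzyme meets the precursors outside cells. I could credit neurons with cleavage that happens elsewhere, having also discarded any normal contribution from the gut. Support for that is limited, and other groups see strictly local rescue of other phenotypes, so I need to find out under our conditions.

Before screening, I'll express the cDNA in neurons, intestine and muscle of the double mutant, comparing each line with its non-transgenic siblings. I'll also remove native egl-3 from neurons and intestine separately in daf-28 animals. If neuronal removal increases dauers, I'll screen that strain beside its intact parent, and describe diet effects that vanish in it as requiring neuron-made enzyme, leaving the place of cleavage open.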